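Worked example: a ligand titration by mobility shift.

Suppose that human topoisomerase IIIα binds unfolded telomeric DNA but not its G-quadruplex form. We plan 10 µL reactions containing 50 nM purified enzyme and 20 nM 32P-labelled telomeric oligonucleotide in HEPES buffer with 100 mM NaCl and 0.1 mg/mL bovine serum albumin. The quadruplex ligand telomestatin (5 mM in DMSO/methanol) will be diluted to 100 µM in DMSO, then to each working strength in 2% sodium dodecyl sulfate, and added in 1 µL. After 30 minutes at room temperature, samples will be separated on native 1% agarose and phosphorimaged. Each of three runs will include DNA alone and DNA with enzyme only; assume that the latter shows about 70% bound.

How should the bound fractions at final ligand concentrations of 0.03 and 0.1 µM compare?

I would expect more telomestatin to fold more DNA and leave less bound to the enzyme. But if that interpretation failed while both controls looked fine, I would look for something that only the ligand tubes receive, and that is the diluent.

Adding 1 µL of 2% SDS to a 10 µL reaction gives 0.2%, or about 7 mM, at every ligand concentration. That is ample to denature most proteins, and comparable to amounts used to stop topoisomerase reactions. Could the albumin soak it up? At 0.1 mg/mL, it could bind roughly 0.14 mg/mL of the 2 mg/mL present, which is nowhere near enough. SDS might trap a little covalent enzyme-DNA complex, but it would not preserve ordinary binding. The enzyme-only control receives no SDS, so its 70% binding cannot reveal the problem.

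I therefore expect essentially the same bound fraction, near zero, at 0.03 and 0.1 µM. It would look like very potent inhibition while saying nothing about quadruplex formation. I would make the dilutions without SDS, keep final DMSO constant at around 1%, and include a matched vehicle lane. Enzyme and DNA with 0.2% SDS alone should confirm the artefact.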